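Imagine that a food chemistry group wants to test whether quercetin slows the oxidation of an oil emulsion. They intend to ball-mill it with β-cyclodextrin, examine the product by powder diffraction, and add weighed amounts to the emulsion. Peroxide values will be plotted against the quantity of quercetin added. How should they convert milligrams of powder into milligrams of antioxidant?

Antioxidant added equals powder mass times its quercetin fraction. The recipe gives the fraction entering the mill, and diffraction detects crystals, so neither establishes the fraction coming out. Lipoic acid milled with hydroxypropyl-β-cyclodextrin can end up about a third short while appearing well complexed. Whether quercetin behaves similarly is unsettled, so borrow no correction factor. Shortly before use, dissolve several portions completely and assay them by HPLC alongside an unmilled control, which should read near 100%. If all portions do too, use the recipe fraction. Otherwise, homogenize, reassay, and divide the desired dose by the measured fraction.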